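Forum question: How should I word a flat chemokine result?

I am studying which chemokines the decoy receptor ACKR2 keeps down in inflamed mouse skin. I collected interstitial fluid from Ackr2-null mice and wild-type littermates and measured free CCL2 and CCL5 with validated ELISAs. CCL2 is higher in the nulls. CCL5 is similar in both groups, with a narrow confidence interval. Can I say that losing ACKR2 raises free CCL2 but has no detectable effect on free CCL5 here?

Yes, that wording is sound. A flat level can mislead when a receptor is blocked with an antibody, because the antibody may dislodge one ligand while another stays attached, even at an overlapping site. Such experiments need a displacement test on preformed complexes for each ligand.

Your mice lack the receptor genetically, so there is no ACKR2 for CCL5 to remain on, and that test is unnecessary. Compare the genotypes as usual, give each difference with its confidence interval, and state the tissue and time point that you sampled.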